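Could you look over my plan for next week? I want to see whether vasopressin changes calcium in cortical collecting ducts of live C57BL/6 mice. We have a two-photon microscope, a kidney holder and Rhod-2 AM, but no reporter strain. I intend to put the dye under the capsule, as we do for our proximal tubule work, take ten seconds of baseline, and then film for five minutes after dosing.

Switch to micropuncture. Subcapsular Rhod-2 AM leaves collecting ducts nearly dark, even with sulfinpyrazone, so you could record a false negative. Pilot about 100–200 µM, infused slowly through a sharp pipette into superficial distal tubules or the neighbouring interstitium. Wait about 30 minutes. Support for this route is only qualitative, so verify that the duct cells themselves are brighter than those in uninjected areas.

Also extend your baseline to five minutes and include vehicle mice. Loaded cells in flowing ducts can spike roughly threefold unprompted, which you could mistake for a vasopressin effect.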